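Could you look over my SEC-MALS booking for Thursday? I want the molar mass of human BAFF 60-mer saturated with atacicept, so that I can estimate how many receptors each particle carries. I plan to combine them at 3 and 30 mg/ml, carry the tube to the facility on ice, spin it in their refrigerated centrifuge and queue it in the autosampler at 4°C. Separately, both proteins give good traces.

Your detectors would probably see only free atacicept, because chilling drives nearly all of this complex out of solution. The solid looks permanently crosslinked, yet warming releases whole, receptor-coated particles. Verify that on a few microlitres, then retain any cold pellet and take it up in room-temperature running buffer. Switch off the autosampler cooling, and have the clarifying spin, column and buffer at room temperature as well. Behaviour may differ between buffers, so do the small test in yours. Before trusting a mass near the void, check for aggregates by electron microscopy.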